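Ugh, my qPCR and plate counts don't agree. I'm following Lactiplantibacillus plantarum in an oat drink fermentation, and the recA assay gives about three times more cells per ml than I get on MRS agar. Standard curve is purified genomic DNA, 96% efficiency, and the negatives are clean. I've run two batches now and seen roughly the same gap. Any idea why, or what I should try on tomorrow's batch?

Probably neither method is wrong. qPCR counts genomes and plates count clumps that can grow, so a steady threefold gap is quite ordinary. My best bet is pairs, short chains and cells stuck to oat particles, each giving one colony. These are the causes I'd check, in order:

1. Chains and clumps lower the plate count. Look at the first dilution under phase contrast and count cells per group for about 50 groups. An average of two or three explains most of your gap. Vortex for one to two minutes in peptone saline with 0.1% Tween 80 and plate beside your usual method, though some chains will survive this.
2. Growing cells carry more than one copy of recA. Replication can add up to roughly twofold, and that contribution should shrink in stationary phase.
3. Dead or acid-injured cells still contain DNA. Suspect this if the gap widens as the pH falls below about 4. Plate promptly, using a buffered diluent, and incubate for 72 hours at 30 °C.
4. The standard may be overestimated. Good efficiency says nothing about its absolute concentration, and RNA inflates NanoDrop readings. Recheck it with a dsDNA dye such as Qubit, allowing about 280,000 copies per ng for a 3.3 Mb genome.

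Tomorrow, take samples just after inoculation, in mid-growth and at the end, using the same well-mixed tube for plates, microscopy and DNA. A constant gap points to chains or the standard, a peak during growth to replication, and a late rise to dead cells. Include uninoculated oat drink to check for background DNA.

If the gap does grow late, try PMA treatment before extraction, on washed, diluted cells because turbidity blocks the light, with a heat-killed control. If you simply need the methods to line up, make your standard curve from a plate-counted culture spiked into oat drink and extracted like the samples. Otherwise, report genome copies and CFU separately and carry on.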